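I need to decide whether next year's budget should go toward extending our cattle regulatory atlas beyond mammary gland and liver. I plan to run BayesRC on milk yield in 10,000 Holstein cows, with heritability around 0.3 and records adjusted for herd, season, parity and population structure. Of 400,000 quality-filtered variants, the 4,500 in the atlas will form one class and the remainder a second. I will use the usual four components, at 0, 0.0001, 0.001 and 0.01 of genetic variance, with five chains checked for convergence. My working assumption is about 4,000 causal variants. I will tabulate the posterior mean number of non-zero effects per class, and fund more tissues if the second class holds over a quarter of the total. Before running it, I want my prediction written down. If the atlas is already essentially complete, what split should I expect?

A complete atlas would put nearly all 4,000 causal variants in the first class, but my table will count the variants the sampler includes, which is a different quantity. An effect in the smallest component explains 0.0001 of genetic variance, or 0.00003 of phenotypic variance. With 10,000 cows, that adds only about 0.3 to a chi-squared statistic whose null mean is 1. Individually, these effects are almost indistinguishable from zero, so their number will lean heavily on the prior and on how much variance each class can absorb.

My classes are also extremely unequal. If the atlas is credited with 3,000 effects, the second class crosses my threshold at just 1,000, about 0.25% of its 395,500 variants. The usual Dirichlet prior never lets that proportion settle at zero. It cannot stay near its prior mean of three quarters either, since that would imply far too much variance. But 1,000 of the smallest effects need only about a tenth of the genetic variance, or 3% of the phenotypic variance.

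Could that much be misplaced? In Holsteins I think it could. Long shared haplotypes give each atlas variant many correlated neighbours outside the atlas, all able to carry some of its signal. Adjusting for herd and population structure reduces confounding but leaves this local linkage intact. Agreement among five chains would argue against a sampling failure, yet they could all agree on the same inflated count.

My prediction for a complete atlas is therefore a few thousand effects inside it and several hundred to over a thousand outside. I will write down roughly 80 to 20, with anything from a tenth to over a third outside being unsurprising. I am confident the outside share will be well above zero, but quite unsure which side of a quarter it will fall on. The rule could fund new tissues when nothing is missing.

I will not tie the budget to that cutoff. First I will simulate phenotypes on these cows' actual genotypes, with all 4,000 causal variants inside the atlas and then with a quarter and a half outside, and run the identical analysis on replicates. The real split will inform the budget only if those cases separate.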